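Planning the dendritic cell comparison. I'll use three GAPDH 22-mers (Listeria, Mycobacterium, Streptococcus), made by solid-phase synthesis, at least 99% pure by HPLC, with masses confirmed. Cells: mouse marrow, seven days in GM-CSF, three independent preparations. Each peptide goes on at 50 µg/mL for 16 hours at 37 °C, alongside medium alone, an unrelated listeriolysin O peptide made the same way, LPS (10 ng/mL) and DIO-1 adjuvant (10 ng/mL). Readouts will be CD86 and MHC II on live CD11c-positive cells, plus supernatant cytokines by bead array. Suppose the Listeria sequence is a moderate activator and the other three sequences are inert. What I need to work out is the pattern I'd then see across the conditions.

The Listeria peptide should raise CD86, MHC II and cytokines such as IL-6 and TNF moderately above medium, with the other three peptides at baseline. LPS should give a strong response, and DIO-1 should also activate if that dose is effective.

Could endotoxin mimic or blur this? These cells are very sensitive to it, but solid-phase synthesis and HPLC involve no bacterial source, and contamination from shared water or handling would also show in the listeriolysin O control. It would take an unlikely, vial-specific contamination to mislead me.

The expected pattern holds across all three preparations: positive controls up, Listeria GAPDH intermediate, and the Mycobacterium, Streptococcus and listeriolysin O peptides resembling medium.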